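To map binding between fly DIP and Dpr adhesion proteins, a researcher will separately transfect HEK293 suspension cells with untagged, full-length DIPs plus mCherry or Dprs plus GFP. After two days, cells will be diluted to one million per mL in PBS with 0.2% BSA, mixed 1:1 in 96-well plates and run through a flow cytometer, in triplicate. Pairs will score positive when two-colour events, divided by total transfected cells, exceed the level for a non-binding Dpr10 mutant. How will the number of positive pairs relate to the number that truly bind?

A pair scores only if it holds two cells together until they pass the laser, which demands more than molecular binding. DIP–Dpr affinities span a wide range, with dissociation constants from roughly one micromolar to hundreds of micromolar, and individual bonds are short-lived. Many bonds acting together at a cell contact can compensate, so strong and moderate pairs should form stable aggregates when well expressed.

That compensation has limits. The weakest pairs form fewer bonds at a given surface density, and their contacts must survive dilute suspension, mixing and shear in the cytometer. Many will give two-colour counts indistinguishable from the mutant background. Poor surface delivery pushes the same way and goes unnoticed, since mCherry and GFP report only transfection. Triplicates reduce noise but cannot recover contacts that have broken.

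The number of reproducibly positive pairs will therefore probably be lower than the number that truly bind, with the losses concentrated among weak or poorly expressed pairs. Negatives need a more sensitive test, such as surface plasmon resonance, before being called non-binders.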